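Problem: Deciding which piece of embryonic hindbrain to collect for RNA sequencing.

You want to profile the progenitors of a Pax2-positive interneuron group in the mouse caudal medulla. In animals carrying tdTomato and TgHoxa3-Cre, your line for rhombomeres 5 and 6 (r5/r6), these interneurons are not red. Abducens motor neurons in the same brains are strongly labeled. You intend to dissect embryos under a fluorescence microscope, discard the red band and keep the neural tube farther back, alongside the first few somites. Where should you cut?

Settle the origin before cutting, because this dissection could leave out the progenitors you want. TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, so your interneurons could still be r6 derivatives. The bright abducens neurons come from r5 and cannot expose a gap farther back.

1. Set up separate crosses of MafB-Cre, TgHoxa3-Cre and Egr2-Cre to one reporter, ideally a nuclear one for scoring against Pax2. MafB-Cre covers r5 and all of r6, making it the decisive cross.

2. Collect matched embryos when the interneurons are specified, for example at E11.5. Egr2-Cre marks r3 and r5, so the caudal edge of its r5 stripe gives the r5/r6 border. Measure how far beyond it each other driver reaches. Fluorescence beside the otic vesicle does not prove full coverage.

3. For every animal and driver, divide the reporter-positive, Pax2-positive cells in the group by all its Pax2-positive cells.

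4. Choose the tissue from the combined pattern. If all three drivers label the group, collect r5. If only MafB-Cre and TgHoxa3-Cre do, collect rostral r6. If MafB-Cre alone does, the likely source is caudal r6, so collect the strip between the caudal limits of those two drivers. Look outside r5/r6 only if MafB-Cre is negative and its coverage is verified. Partial labeling may mean mixed origin or mosaic recombination, so keep every candidate region in that case.

5. Check whether the interneurons switch on Cre late, since MafB is also expressed in some differentiated neurons and in microglia. If possible, delete a gene the group requires with each driver and see whether its loss matches the labeling.

The evidence for these limits is narrow, and caudal r6 assignments rest mostly on differences between drivers. The edges may shift with reporter and background, so base the cuts on your own embryos.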